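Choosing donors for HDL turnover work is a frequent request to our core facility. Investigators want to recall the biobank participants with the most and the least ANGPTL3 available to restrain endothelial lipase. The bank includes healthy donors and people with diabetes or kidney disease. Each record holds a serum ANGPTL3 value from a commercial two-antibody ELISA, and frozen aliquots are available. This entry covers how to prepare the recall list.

1. Treat recorded values as totals. Serum ANGPTL3 appears to be mostly inactive monomer, which the kit counts along with inhibitory trimers. Totals may track trimers in health, but evidence is sparse and rankings could differ in disease.
2. Retrieve fasting aliquots, because meals slightly lower trimers and raise ANGPTL3/8.
3. Reassay using the same N-terminal monoclonal for biotinylated capture and labelled detection. This is the essential step, since a monomer cannot bind both. Calibrate with wild-type protein confirmed as trimer by mass photometry.
4. Prove selectivity on Superdex 200 fractions of serum, unspiked and separately spiked with wild type or the monomeric L124A mutant. Wild type should enlarge the early trimer peak, while L124A should enlarge essentially only the later total peak. Confirm monomer by immunoprecipitation and blue native PAGE, because size markers mislead.
5. Test purified ANGPTL3/8, which could bridge identical antibodies. Correct for any signal or replace the clone.
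6. Rank donors by trimer concentration. Supply total ANGPTL3, the trimer-to-total ratio and ANGPTL3/8 as well, so investigators can see whether the ratio differs by diagnosis.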